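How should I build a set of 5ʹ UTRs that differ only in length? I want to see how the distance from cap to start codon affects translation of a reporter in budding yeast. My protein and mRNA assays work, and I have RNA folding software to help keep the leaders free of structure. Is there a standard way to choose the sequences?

**Best answer:** Most people would minimize folding in one long leader and trim it from the cap end. But avoiding pairing can enrich short cytosine-rich motifs that repress initiation. Longer leaders carry more, which masquerades as a length cost, and trimming may also alter ribosome recruitment.

Instead, fix the first 45 or so nucleotides and the start context, and add length between them. Exclude known repressive motifs and upstream start codons before optimizing, junctions included. Banning adjacent cytosines is an untested shortcut. Expect roughly twofold loss from 50 to 500 nucleotides, though that benchmark rests on one reporter.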